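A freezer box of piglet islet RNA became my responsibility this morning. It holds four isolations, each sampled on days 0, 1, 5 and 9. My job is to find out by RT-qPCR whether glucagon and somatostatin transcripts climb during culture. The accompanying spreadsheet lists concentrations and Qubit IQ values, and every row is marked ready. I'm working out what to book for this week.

I need the Bioanalyzer before the cycler. "Ready" rests on IQ, which can miss severe degradation. The evidence there is slim, but nobody has checked our scores against electrophoresis and Ct using damaged samples.

Days 0 and 1 probably carried acinar RNase, so I'll assume RNA integrity numbers of about 2 to 3 until I see traces. Otherwise I could mistake better RNA for more glucagon message. I'll run all sixteen tubes, look for comparable values of 7 or better, and drop anything under 5. My curve may have to begin at day 5.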